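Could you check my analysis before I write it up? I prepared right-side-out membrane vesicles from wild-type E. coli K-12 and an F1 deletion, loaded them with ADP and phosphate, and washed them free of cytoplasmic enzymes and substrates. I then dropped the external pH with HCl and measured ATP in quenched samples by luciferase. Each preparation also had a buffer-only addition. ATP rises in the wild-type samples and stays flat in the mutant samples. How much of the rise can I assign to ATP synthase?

You can use the ordinary subtraction, with your F1 deletion as the blank.

That comparison becomes unsafe in starved whole cells. There, an F1 deletion may also have lost much of its substrate-level ATP production, so a flat trace could reflect general metabolic impairment. Such experiments need an FO deletion as well, and a parallel glucose pulse for every strain. Your vesicles, however, have been washed free of cytoplasmic enzymes and substrates. Neither preparation has glycolysis to lose, and a glucose pulse would tell you nothing.

1. Convert luminescence to ATP with standards in the same quenched buffer, and express it per milligram of membrane protein.
2. For each preparation, take the change from time zero after acid and subtract the corresponding change after buffer alone.
3. Subtract the corrected mutant trace from the corrected wild-type trace.
4. Report the difference with its variation across independent preparations.

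Since your mutant trace is flat, you can assign essentially the whole corrected rise to ATP synthase driven by the imposed gradient.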